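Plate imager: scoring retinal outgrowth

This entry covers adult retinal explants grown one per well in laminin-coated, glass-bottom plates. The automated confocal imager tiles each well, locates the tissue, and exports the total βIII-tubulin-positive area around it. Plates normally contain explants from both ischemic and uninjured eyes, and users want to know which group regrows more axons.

1. Include a GFAP channel. Ischemia increases the outward migration of Müller cells and astrocytes, some expressing βIII-tubulin, so exported area can grow without extra axons.
2. Set a counting boundary 200 µm outside the tissue, so that every well faces the same test.
3. Blind to group, score only thin, continuous, tubulin-positive, GFAP-negative fibers crossing it, because glial processes may also extend that far.
4. Review individual optical slices wherever the channels coincide, since blanket removal of GFAP pixels deletes axons lying along glia.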